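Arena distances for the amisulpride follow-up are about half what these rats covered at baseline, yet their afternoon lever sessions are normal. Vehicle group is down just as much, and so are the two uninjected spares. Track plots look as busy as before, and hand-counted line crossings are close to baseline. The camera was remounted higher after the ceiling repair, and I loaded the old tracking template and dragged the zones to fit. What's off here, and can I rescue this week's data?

The old template almost certainly kept its old distance calibration, and yes, the data should be recoverable. With the camera higher, each centimetre covers fewer pixels, and dragging the zones doesn't update the scale. The equal drop in uninjected rats and the normal line crossings both say the animals are moving much as before.

To confirm it, measure a known length of arena floor in the software using this week's template. If a 100 cm side reads about 50 cm, you've found it. Save a copy of the experiment, recalibrate on a frame from this week's video using the real floor dimensions, and recalculate or retrack. Use the base of the walls, since the rim is closer to the camera, and check both directions in case the mount is tilted.

If you only have exported results, multiply distances and speeds by the true length divided by the length the software reports. The old arena width in pixels divided by the new width gives the same factor. Don't derive it from the rats' baseline distances, as that would erase any real habituation. If the two directions disagree or the arena looks skewed, correct the coordinates using the four floor corners instead.

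Retracking is better where possible, because minimum movement filters and immobility thresholds were also applied at the wrong scale, and multiplication won't restore discarded steps. If the scale reads correctly, or distances remain low afterwards, check those filters, the sampling rate and the minimum body size for detection, as the rats now look smaller. Watch a couple of videos with the track overlaid to spot dropouts.

As a final check, plot corrected distance against your hand counts, where baseline and follow-up should fall along roughly the same line. The crossings can also serve as your outcome for any session you can't recover. Then save a new dated template, and film a ruler on the floor at the start of each test day.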